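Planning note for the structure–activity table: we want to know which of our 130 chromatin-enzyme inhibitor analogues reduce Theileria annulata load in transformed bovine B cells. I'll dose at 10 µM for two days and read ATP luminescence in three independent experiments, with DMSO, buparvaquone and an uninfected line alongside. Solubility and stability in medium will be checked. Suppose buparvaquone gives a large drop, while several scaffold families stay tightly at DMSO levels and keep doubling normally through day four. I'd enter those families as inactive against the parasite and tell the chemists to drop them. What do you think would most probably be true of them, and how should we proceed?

The ATP signal will come almost entirely from the bovine cells, so it reports parasite load only through their dependence on the schizont. That dependence is real, and buparvaquone shows that killing the parasite stops growth. But it doesn't tell me what happens when the parasite is merely reduced. A schizont contains many nuclei, their number varies widely among happily dividing cells, and a smaller one may still supply enough transforming signal.

Insolubility and decay are being checked, and three tight experiments make noise an unlikely explanation. Luciferase interference hiding a drop is hard to reconcile with normal doubling. Growth through day four also argues against rapid parasite killing with a delayed host response. None of this excludes a cell carrying half as many parasite nuclei and dividing on schedule.

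Host division itself matters too, since it partitions the schizont between daughters. If a compound slows parasite nuclear replication while the host keeps cycling, load gets diluted with no early loss of ATP. That is a plausible behaviour for a selective chromatin inhibitor. Conversely, analogues that hit bovine enzymes could lower ATP without touching the parasite. The uninfected line helps flag those, but cannot rescue the false negatives, so the table could end up discarding the most selective chemistry.

I'm fairly sure the flat families aren't rapidly eliminating the parasite. Many may be truly inactive, but I think there is a substantial chance that some reduce load partially, and this assay can't say which. I'd enter them as having no effect on host growth, with parasite activity undetermined. Before the chemists drop anything, I'd image the set with a DNA stain and a schizont marker, counting parasite nuclei per host cell at days two and four against DMSO and buparvaquone. Only families that are flat on that count would go down as inactive at 10 µM.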